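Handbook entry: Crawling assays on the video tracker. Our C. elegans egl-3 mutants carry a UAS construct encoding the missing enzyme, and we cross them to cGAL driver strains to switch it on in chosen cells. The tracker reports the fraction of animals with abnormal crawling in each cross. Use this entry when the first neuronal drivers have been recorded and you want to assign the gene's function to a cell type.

Naming the best driver as the normal site of action would confuse a sufficient source with a necessary one. Convertases sometimes rescue from tissues without detectable substrate, possibly through secretion.

1. Map the enzyme and candidate peptides separately, because their sources may differ.
2. Include drivers for peptide-producing neurons, other neurons, intestine and muscle. Muscle normally lacks EGL-3, so it tests action at a distance.
3. Record siblings lacking the driver, because no tissue is a safe negative control.
4. Calculate rescue as (mutant − transgenic)/(mutant − baseline), using abnormal fractions and taking baseline from animals with intact egl-3. Compare expression before ranking drivers, since dose could explain their order.
5. Remove endogenous egl-3 from each candidate tissue, and confirm with single-copy rescue. This step matters most, because removal tests normal need.

Let these crosses show whether crawling permits distant rescue, since support is limited and labs' findings vary. Intestine can equal or outperform neurons in insulin-dependent dauer formation, yet other phenotypes rescue fully from certain neurons and fail elsewhere. Nobody knows why.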